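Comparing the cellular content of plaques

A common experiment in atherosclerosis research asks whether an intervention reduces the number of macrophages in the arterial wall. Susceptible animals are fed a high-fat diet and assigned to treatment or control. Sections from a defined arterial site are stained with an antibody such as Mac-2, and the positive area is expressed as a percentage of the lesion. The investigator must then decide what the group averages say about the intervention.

Mac-2 staining depends both on how many macrophages are present and on what proportion of them display its antigen, galectin-3. That proportion declines with lesion progression and increases with statins or cholesterol withdrawal. Advanced control plaques thus tend to be undercounted most, which can erase a benefit or make it resemble harm.

Total content should be measured with CD68, or with RAM11 in rabbits. Co-stain for galectin-3, counterstain the nuclei, and count whole plaques in three to five sections from each animal. Calculate f as the share of all macrophages counted that are galectin-3-positive, and present it as its own result.

The measurements are related approximately as follows:

Macrophage ratio (treated/control) ≈ Mac-2 ratio × f(control)/f(treated).

If treatment doubles f, for example, identical Mac-2 staining corresponds to half as many macrophages. Because areas and cell counts are not interchangeable, this relation serves only to check the direct measurement.

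Mac-2 alone may suffice once f has been shown to be high and similar across groups, a condition more likely in early lesions.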